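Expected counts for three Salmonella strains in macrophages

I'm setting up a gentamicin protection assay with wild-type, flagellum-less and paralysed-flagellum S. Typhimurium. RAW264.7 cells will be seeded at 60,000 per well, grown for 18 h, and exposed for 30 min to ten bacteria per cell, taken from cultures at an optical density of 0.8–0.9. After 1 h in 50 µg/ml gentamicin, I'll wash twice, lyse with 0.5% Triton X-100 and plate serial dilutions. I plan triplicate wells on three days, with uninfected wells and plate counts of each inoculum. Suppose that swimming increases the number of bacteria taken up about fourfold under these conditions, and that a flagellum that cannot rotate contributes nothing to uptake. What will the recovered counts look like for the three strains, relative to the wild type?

Colonies in this assay represent bacteria that entered a macrophage, remained viable and were still sheltered in an attached cell at lysis. Counts therefore follow uptake unless the strains differ in subsequent losses.

The most plausible unequal loss is macrophage death. Late-exponential Salmonella express the SPI-1 secretion system, and flagellin delivered to the cytosol can trigger pyroptosis, admitting gentamicin or detaching infected cells. This could penalise the flagellated strains more than the flagellum-less one. However, erasing a fourfold difference would require losing about three quarters of the wild type's internalised bacteria with little loss of the mutant. RAW264.7 cells lack the inflammasome adaptor ASC and are comparatively slow to die by this route, the dose is moderate, and the assay lasts only 90 minutes. Some narrowing is possible, but loss on that scale is unlikely. LDH release would provide a simple check.

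Intracellular growth or killing could also alter counts, but there is little time for replication and no strong reason for early killing to differ severalfold. If swimming made no difference, all three strains should therefore give similar recoveries.

Under the stated supposition, both mutants lose the same swimming advantage, and the paralysed filament adds nothing. After normalising to each plated inoculum, with the wild type set at 100%, the flagellum-less and paralysed strains should each give roughly 25% and be similar to one another. Uninfected wells should give no colonies.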